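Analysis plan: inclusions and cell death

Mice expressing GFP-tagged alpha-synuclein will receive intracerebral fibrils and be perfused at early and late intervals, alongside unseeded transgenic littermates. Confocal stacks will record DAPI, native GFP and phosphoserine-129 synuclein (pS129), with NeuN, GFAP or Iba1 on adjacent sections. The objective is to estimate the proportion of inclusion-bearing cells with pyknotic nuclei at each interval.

Fields and inclusions will be selected with pS129 hidden. An inclusion is intense, compact or flame-shaped GFP exceeding thresholds set on unseeded littermates. Pyknosis, pS129 and cell type will then be scored independently, retaining unlabelled cells. Requiring pS129 would undercount death, because the few negative inclusions often accompany pyknotic nuclei. That association is only qualitative, so we will measure it.

For each mouse, we will report pyknotic inclusion-bearing cells over all GFP-defined inclusion-bearing cells, also stratified by pS129 and cell type, since long-surviving astrocytes can dominate late samples and obscure neuronal loss.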